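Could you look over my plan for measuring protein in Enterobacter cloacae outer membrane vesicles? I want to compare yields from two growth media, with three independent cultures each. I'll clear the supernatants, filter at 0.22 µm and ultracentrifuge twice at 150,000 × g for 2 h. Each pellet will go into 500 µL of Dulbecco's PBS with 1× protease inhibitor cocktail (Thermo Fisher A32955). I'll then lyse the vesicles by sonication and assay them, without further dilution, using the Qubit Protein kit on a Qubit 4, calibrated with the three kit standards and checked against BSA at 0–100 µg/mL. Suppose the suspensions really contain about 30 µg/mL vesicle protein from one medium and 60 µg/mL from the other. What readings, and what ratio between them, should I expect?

The Qubit assay is built around soluble proteins such as BSA in simple buffers. Its dye lights up in the hydrophobic environment of detergent-coated protein, so it relies on nothing else in the tube providing a similar environment. Your suspensions depart from that in two ways.

The first is the inhibitor cocktail, which is added after washing and stays at full strength. It contains aprotinin, itself a protein, although roughly 5 µg/mL of that would only lower your ratio to about 1.9. More importantly, A32955 is a tablet, so you also dissolve its formulation ingredients, with total solids probably in the mg/mL range. Polymeric or amphiphilic ingredients can enhance this kind of dye, and even a response of around 1% of protein's, by weight, could rival your signal. Your dilute samples need 10 to 20 µL per tube, which maximizes the carryover. Neither the kit standards nor BSA in plain buffer would reveal it.

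The second is the vesicles themselves. Sonication fragments membranes without removing phospholipid or lipopolysaccharide, which can bind dye and shield embedded proteins. This could shift the absolute values appreciably, but it should scale with the amount of vesicle and largely cancel in the ratio if composition is similar. A fixed buffer background does not cancel.

I would therefore expect readings above 30 and 60 µg/mL and a ratio below two, possibly close to one. For illustration, a background of 30 would give 60 and 90, a ratio of 1.5, while 200 would give 230 and 260, about 1.1. Its actual size needs a measurement, so first read PBS with and without cocktail, and BSA in each, at your sample volume. The simplest fix is to resuspend in plain PBS, remove the assay aliquot, and then add inhibitor to the remainder. You should then recover roughly twofold, reported as BSA equivalents.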